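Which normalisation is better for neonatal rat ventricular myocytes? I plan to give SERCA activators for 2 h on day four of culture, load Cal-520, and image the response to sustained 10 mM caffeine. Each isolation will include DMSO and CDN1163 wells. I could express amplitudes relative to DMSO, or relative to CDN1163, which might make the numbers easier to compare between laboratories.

Best answer: Ask what else is in the denominator. Dividing by a drug-treated sample passes all of that drug's effects into every result, including any unrelated to its advertised target. If one of them enlarges the signal, everything else shrinks on paper.

A caffeine peak mostly reflects the store, but calcium is already being removed as it rises. CDN1163 is known to disturb that removal in HL-1 cells: a 2 h exposure increases the peak and dose-dependently draws out half-decay from about 3 s to 50 s. Other SERCA activators manage the increase at 3–5 s, which points to a separate action, perhaps on the Na⁺/Ca²⁺ exchanger. How much this adds to the peak is unknown, and whether your rat cells behave similarly needs checking. If they do, you might label a selective compound a partial activator.

So go with DMSO, and don't assume CDN1163 represents pure, full activation. Divide each baseline-subtracted peak by the vehicle mean from that plate. Before the main run, follow vehicle and your highest CDN1163 dose for three minutes, with 10 s of baseline and frames no more than 2 s apart. That should reveal any slowing and set your recording length. Then plot both amplitude and half-decay against dose for all compounds, measuring both in each well. A doubling of vehicle half-decay is a sensible, though unvalidated, point at which to exclude a dose from the ranking.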